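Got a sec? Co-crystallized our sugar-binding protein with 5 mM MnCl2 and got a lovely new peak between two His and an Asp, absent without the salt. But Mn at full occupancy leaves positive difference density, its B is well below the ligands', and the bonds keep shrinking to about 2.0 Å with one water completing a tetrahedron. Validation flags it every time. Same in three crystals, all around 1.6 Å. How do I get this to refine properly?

My best bet is that the metal is mostly zinc. Tetrahedral coordination at 2.0 Å is typical of it, whereas Mn(II) prefers six ligands at about 2.2 Å. Zinc's five extra electrons would also explain the positive density and low B. Even at a site that needs the salt, stray zinc from the MnCl2, other reagents, labware or the protein can outcompete a large excess of manganese.

Refine it as Zn, with the Mn distance restraints removed. A flat difference map and a B close to the ligands' would support that, and CheckMyMetal will assess the geometry, though these checks can miss a mixture. Cobalt, copper or nickel are less likely, but refinement won't reliably distinguish them, so keep them in mind if you used a metal affinity column.

To settle it, collect at about 9.70 and 9.60 keV. An anomalous peak that drops at the lower energy identifies zinc at that site. A pair at 6.60 and 6.50 keV on the same crystal tests for manganese. If both edges show a jump, model a mixed site. A fluorescence spectrum from a washed crystal will show which other edges to try. Without beamtime, send the stock, protein and crystallization solution for ICP-MS to list candidates, and call the assignment provisional.

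If you need the manganese complex, treat the protein with 1 mM EDTA, dialyse into Chelex-treated buffer, and use fresh trace-metal-grade MnCl2. Should the site then stay empty, it probably isn't a manganese site. If it fills, check both edges again, since traces of zinc may remain.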